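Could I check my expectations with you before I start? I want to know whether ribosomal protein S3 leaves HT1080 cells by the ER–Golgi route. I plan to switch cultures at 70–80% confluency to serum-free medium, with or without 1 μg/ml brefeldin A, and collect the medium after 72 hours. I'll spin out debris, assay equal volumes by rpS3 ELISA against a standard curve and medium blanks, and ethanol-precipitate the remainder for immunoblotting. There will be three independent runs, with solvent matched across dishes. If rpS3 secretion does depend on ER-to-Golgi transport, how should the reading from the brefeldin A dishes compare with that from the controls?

Let's follow the cells through the 72 hours. Brefeldin A stops ER-to-Golgi traffic within minutes, so if rpS3 uses that route, we initially get less in the medium. But we then hold a fully blocking dose for three days without serum. Sustained ER stress typically starts killing cells within a day or two, so we should expect far more death than in the controls.

How much death would matter? rpS3 is an abundant ribosomal protein, and dying cells eventually rupture. If controls export, say, 2% of their pool, an extra 2% lysis would erase even a complete secretion block. We are likely to exceed that by a wide margin. Reduced cell growth and degradation of released protein pull the reading down, but probably not enough. A debris spin leaves ribosomes in suspension, and both the ELISA and the blot can detect leaked rpS3.

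So the brefeldin A dishes will most likely read as high as the controls or higher, even if secretion needs the Golgi. We should shorten treatment to roughly 4–8 hours, normalize to cellular rpS3, check LDH and another ribosomal protein in the medium, and confirm the block with MMP-2. A fall in rpS3 with low, matched lysis would then support ER–Golgi dependence.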